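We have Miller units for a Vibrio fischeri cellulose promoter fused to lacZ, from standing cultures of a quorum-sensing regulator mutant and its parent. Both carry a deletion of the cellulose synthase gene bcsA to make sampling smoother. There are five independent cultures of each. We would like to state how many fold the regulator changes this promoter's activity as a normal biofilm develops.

Let baseline activity be B. Losing the regulator multiplies it by R, losing the synthase by D, and losing both by an additional factor I. Your ratio is therefore BRDI/BD = RI. The shared deletion removes D but leaves I, so an apparent doubling is possible with R near one.

Measure R directly in matrix-intact strains, grown standing under biofilm conditions and thoroughly dispersed, and report it with a confidence interval. Divide the bcsA pair's ratio by R to test the interaction separately. Such distortion is known from only one other promoter, so I could equal one here.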